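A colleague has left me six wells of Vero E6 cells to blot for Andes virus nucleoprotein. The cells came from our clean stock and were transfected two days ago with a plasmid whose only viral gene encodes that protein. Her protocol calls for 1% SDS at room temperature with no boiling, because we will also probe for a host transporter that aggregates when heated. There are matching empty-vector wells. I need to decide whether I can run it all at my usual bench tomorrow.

Unheated SDS is a concern when cells are infected with a hantavirus. Such monolayers can remain infectious after 30 minutes in 1% SDS, even though the detergent works well on free virus. For those I would start from 0.5% NP-40 and demonstrate a lack of outgrowth before asking to release anything.

These cells, however, came from clean stock and received a single viral gene on a plasmid. Nucleoprotein alone cannot make infectious virus without the polymerase, glycoproteins and genome segments. There is no hantavirus here to survive lysis, so the buffer only has to extract protein, and SDS does that well. I will follow her protocol under our normal rules for transfected cultures.

1. I will remove the medium into disinfectant and rinse each well twice with PBS.
2. I will add 200 µL of 1% SDS buffer with protease inhibitors per well, scrape, and leave the lysates at room temperature for 30 minutes. They stay off ice, which would precipitate the SDS.
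3. I will shear the DNA until the liquid pipettes easily, then spin out the debris.
4. I will measure protein by BCA assay, with standards in the same buffer.
5. I will mix 20 µg of each sample with reducing loading buffer and load it unheated beside a size marker.
6. After running and transferring the gel, I will stain for total protein to check loading, then block the membrane.
7. I will probe for nucleoprotein and the transporter, wash, add secondary antibodies, wash again and image.

I expect nucleoprotein near 50 kDa and no matching band in the empty-vector lanes. The work can go ahead at my bench tomorrow.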